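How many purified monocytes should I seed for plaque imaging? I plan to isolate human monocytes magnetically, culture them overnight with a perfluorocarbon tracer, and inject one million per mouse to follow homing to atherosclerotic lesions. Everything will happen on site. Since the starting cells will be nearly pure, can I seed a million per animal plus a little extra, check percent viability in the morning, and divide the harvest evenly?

Dosing from the seeded number and percent viability overlooks any cells that never reach the tube. In human PBMC, overnight perfluorocarbon labeling plus shipping can shrink the measured CD11b+CD14+ fraction to around a tenth with viability preserved. Whether purified, unshipped monocytes are affected needs testing.

Seed equal labeled and unlabeled cultures from one donor and harvest them alike. Count live CD45+ HLA-DR+ CD64+ cells with beads, including any with weak CD14. Divide the labeled count by the number seeded to get your recovery, then seed one million divided by that recovery for each mouse.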